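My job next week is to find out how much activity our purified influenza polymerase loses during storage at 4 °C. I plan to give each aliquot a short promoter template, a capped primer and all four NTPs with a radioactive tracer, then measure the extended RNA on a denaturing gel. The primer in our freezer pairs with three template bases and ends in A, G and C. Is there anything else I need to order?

Three paired bases and a full NTP mix make me pause, because that combination can fail with Tilapia Lake Virus (TiLV) polymerase. On its segment 9 promoter, an uncapped three-match primer extends weakly with ATP and UTP and gives no visible product with all four nucleotides, while a two-match primer works in both. Probably the longer overlap seats badly and CTP displaces it, although that hasn't been proved. With that enzyme I would drop the last base, or I could mistake a good aliquot for a dead one.

But my enzyme is influenza polymerase. It holds its template one position further into the active site, and it uses capped primers equally well whether they stop at the G or carry the extra C. The primer we own is one it is known to accept, so a shorter version would add nothing to a storage test.

I'll order nothing. I'll run the stored aliquots beside a freshly thawed one and a no-enzyme lane, use the freezer primer with all four NTPs, and read lost signal as lost activity.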